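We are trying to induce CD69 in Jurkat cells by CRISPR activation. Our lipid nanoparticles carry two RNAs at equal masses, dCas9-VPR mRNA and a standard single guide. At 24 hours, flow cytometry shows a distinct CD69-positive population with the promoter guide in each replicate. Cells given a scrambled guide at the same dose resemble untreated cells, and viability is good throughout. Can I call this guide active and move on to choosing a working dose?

Yes, you can. An equal-mass mixture is a concern in RNA delivery of the SAM system, where MS2-p65-HSF1 comes as a separate mRNA. An excess of that component can turn on a promoter without a targeting guide, so it needs its own titration down to a very small share of the mixture.

Your particles carry dCas9-VPR, whose activation domains are all fused to dCas9. There is no separate activator to dilute, and the SAM ratio does not apply. Your matched scrambled control also shows that induction depends on the targeting sequence. Go ahead with an ordinary dose response.

1. Keep the present mass ratio, and prepare targeting and scrambled particles side by side. Measure encapsulated RNA so that you can dose them equally.
2. Seed the same number of cells in every well. Make a twofold series of total RNA that extends above and below your current dose, with replicate wells for both guides and some untreated wells.
3. At 24 hours, stain for CD69 and viability. Gate on live single cells, set the positive threshold from untreated cells, and use it for all samples.
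4. Record the percentage positive and the median fluorescence. At each dose, subtract the scrambled percentage from the targeting percentage. CD69 responds to general T cell stimulation, so keep that control as the dose rises.
5. Choose the lowest total dose that brings you near the plateau with good viability and a quiet scrambled control.
6. Confirm that dose with a fresh particle batch, and follow expression for several days to find the best time for your downstream assay.

If you later attribute a phenotype to CD69, confirm it with a second guide against the same promoter, as you would in any activation experiment.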